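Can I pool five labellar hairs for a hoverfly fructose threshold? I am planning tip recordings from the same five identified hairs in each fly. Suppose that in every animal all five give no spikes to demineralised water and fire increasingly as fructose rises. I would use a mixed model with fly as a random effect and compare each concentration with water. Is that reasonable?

Yes. Pooling becomes a problem when some positions fire appreciably to water. On the worker bumblebee galea, for example, A-type sensilla 4–6 fire more to water than 1–3, and in practice those spikes do not sort apart from the main sugar neuron's, so thresholds come from 1–3.

In your case water evokes nothing at any position, so there is no water firing to confuse with a fructose response. Pool all five hairs, run your model, and report the lowest concentration that significantly exceeds water.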